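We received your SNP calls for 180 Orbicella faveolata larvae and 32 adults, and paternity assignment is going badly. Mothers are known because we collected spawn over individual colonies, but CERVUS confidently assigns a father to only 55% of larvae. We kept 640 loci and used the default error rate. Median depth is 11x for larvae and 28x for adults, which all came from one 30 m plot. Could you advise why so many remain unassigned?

The likeliest cause is unsampled fathers, if the eggs were exposed to open reef water, since sperm can travel well beyond a 30 m plot. Genotyping error and clones could also contribute.

To separate them, count opposing homozygotes between each larva and its best candidate, using the mother and larva counts as your error baseline.

- If the best candidate is well above baseline, even for deeply sequenced larvae, the father is probably missing. Rerun the CERVUS simulation with the proportion sampled at 0.3, 0.5 and 0.7.
- If failures cluster at low depth, heterozygotes are probably being called as homozygotes. Mask calls below about 8 to 10 reads or genotype quality 20, drop loci with repeated maternal mismatches, and replace the default 1% error with CERVUS's estimate from known mothers.
- If two candidates fit equally well, check for clonemates, which occur in this species and erase the delta score. Keep one per genet.

Include mothers as candidate fathers to catch selfing, and check labels wherever a larva badly mismatches its mother. If you fertilised in closed containers using only genotyped donors, start with error and clones.

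Should many remain unassigned, COLONY can group them into paternal families and estimate how many fathers you missed. Naming those would take wider adult sampling, so 55% may simply reflect how much paternity is local.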